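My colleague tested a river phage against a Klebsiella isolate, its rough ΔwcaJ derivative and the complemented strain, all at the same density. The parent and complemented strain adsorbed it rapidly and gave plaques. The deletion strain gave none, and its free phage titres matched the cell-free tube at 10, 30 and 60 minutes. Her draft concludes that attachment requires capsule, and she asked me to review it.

The conclusion stands. Trouble arises when a rough mutant still binds phage and that binding is credited to another receptor, since large polysaccharide can survive a capsule gene deletion. Reports of this are inconsistent, so anyone seeing such binding should check several mutants by gel and adsorption time course.

Her mutant, however, stayed at background for the full hour, leaving no residual attachment to explain. Complementation also ties the defect to the deleted gene. She needs no additional extractions or mutants and can report capsule-dependent adsorption on this host as drafted.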